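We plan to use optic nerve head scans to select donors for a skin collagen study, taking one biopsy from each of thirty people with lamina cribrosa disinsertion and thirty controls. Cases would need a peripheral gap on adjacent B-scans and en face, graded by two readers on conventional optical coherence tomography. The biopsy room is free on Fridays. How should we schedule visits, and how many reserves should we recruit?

Your timetable assumes that cases are settled once readers and views agree. They all draw on the same measurement, though, and judgments with a common weakness provide little more assurance than one. Fly geneticists can find that two ways of disabling a gene both sicken the animals, while inherited nulls are fine. Possibly the two methods cause separate artifacts that the crude readout cannot distinguish.

Your readers see only one polarization component of the returning light. Birefringent sclera can make an attached lamina appear separated across slices and en face, so you could biopsy people as cases who have no disinsertion. Most flagged gaps are probably real, but the evidence is too thin to supply a replacement rate.

Put an imaging visit before each case's Friday. Obtain a dense polarization-diversity volume, identify the gap in the polarization-dependent image, and book the biopsy only if it persists without shadowing in the same polarization-independent slice. Keep recruitment open until thirty pass. If rescanning is impossible, describe the group as having suspected defects, birefringence artifact not excluded, and test whether your result withstands reclassifying some of them.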